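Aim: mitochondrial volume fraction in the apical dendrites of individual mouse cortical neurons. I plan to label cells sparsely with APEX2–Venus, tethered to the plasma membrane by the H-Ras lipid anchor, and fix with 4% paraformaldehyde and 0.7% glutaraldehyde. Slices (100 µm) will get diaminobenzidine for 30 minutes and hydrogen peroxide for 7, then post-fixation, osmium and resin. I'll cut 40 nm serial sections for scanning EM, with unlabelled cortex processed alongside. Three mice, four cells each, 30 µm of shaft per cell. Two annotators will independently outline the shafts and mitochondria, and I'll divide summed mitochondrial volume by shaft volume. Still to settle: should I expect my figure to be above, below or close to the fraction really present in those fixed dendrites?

Your H-Ras anchor puts APEX2 on the cytoplasmic face of the membrane, so reaction product could spread inward and hide mitochondria, lowering your figure. To matter, it would have to conceal profiles roughly 200–400 nm wide in a shaft around a micrometre or more across. The polymer deposits locally in glutaraldehyde-fixed cytoplasm, and your reaction is short. Some cytoplasmic darkening is likely, but mitochondria should remain recognisable by their membranes and cristae over many 40 nm sections. The diaminobenzidine presoak also favours labelling through the slice's depth.

The dark rim could also shift your shaft outline, and both annotators might share that error. As a rough calculation, a consistent 10 nm shift on a 500 nm radius changes volume by 4%, turning a true fraction of 10% into about 9.6% or 10.4%. Thicker apical shafts would be affected less.

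Expect your figure to be close to the fraction really present in those fixed dendrites. Have both annotators trace the plasma membrane itself, since following the inner edge of the deposit would slightly inflate the result, and use your unlabelled cortex as a reference for how the boundaries should look.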